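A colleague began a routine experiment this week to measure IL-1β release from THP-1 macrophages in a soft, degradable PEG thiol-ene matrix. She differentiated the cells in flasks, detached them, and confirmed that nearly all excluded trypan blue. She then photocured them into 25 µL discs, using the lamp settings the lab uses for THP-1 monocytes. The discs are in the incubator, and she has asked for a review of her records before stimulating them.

THP-1 cells can lose their tolerance of photoencapsulation when they become macrophages, perhaps because they grow more vulnerable to radicals. Settings that suit monocytes therefore offer no assurance here, and the trypan blue count predates the risky step. Her IL-1β values could reflect cell death as much as stimulation.

She should stain a spare disc for live and dead cells now, and reverse the order for the next batch. That means curing untreated monocytes into the discs at 5 million cells/mL, then culturing each for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Two or more washes and fresh medium without PMA should precede the stimulus.

Not every lab sees the same advantage, and there is no general figure for the loss, so she should follow viability in both batches on days 1, 3, and 7. She should also recover cells with collagenase and verify that their CD11b and CD68 profiles resemble those of flask-differentiated macrophages, using PMA-free discs as controls. Secretion should then be reported relative to surviving cells.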